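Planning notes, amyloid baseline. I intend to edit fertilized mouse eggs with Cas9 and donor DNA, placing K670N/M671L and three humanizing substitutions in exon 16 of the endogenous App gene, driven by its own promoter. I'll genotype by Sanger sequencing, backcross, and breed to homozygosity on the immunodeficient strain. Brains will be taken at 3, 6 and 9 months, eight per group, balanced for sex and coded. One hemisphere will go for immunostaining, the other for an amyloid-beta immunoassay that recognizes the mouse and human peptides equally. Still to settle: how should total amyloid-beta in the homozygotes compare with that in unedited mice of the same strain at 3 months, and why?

The comparison turns on how much APP is made and how it is cut. K670N/M671L, the Swedish mutation, sits immediately before the amyloid-beta sequence and makes APP a much better substrate for BACE1. More APP therefore enters the pathway that yields C99 and then amyloid-beta. Humanization should push the same way, since mouse BACE1 often cuts the rodent sequence at residue 11, and the human residues favor cleavage at residue 1.

One alternative is that the editing raises APP expression, so that extra peptide simply reflects extra precursor. To explain a severalfold rise, APP would itself have to rise severalfold. You are changing a few codons while keeping the native promoter and two gene copies, so there is little reason to expect that. An unintended donor insertion would be more likely to disrupt expression than to multiply it. A blot for full-length APP, using a C-terminal antibody that sees both forms equally, should show roughly normal levels.

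The assay could also exaggerate the difference if it preferred human peptide, but yours recognizes both equally. If it also detects N-terminally truncated peptides, the fold change may be smaller than with a full-length assay, although the direction should hold.

I would expect total amyloid-beta to be clearly higher in the homozygotes at 3 months, with severalfold as a rough estimate, because of increased β-secretase cleavage of a normal amount of APP. Both Aβ40 and Aβ42 should rise with little change in their ratio, since you haven't altered the γ-secretase cleavage region. The increase should be mostly unaggregated peptide. With the Swedish mutation alone at endogenous expression, plaques are not expected at 3 months and will probably still be absent at 9, so a raised immunoassay value without deposits would be a consistent result.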